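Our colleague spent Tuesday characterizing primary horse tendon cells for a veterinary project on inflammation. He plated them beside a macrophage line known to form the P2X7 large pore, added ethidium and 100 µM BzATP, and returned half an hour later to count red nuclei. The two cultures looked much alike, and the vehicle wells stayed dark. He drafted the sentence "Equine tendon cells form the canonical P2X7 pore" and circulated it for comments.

The draft claims more than the experiment shows. The canonical pore admits cations up to about 900 Da, whereas ethidium can also enter cells with narrower permeability. Such cells may stain as often as macrophages do while keeping a bigger dye out. A single late count also misses any delay in entry. He should repeat the work as follows.

1. Most importantly, run TO-PRO-3 (671 Da as the salt) alongside ethidium bromide (394 Da as the salt) in separate wells. For each dye, give both cell types vehicle, BzATP, or BzATP with a selective P2X7 antagonist.
2. Verify activation through a calcium response that depends on extracellular calcium and falls with the antagonist.
3. Record every few seconds for at least 20 minutes at 37°C with controlled pH. Excite ethidium at 543 nm and collect near 605 nm. For TO-PRO-3, use 633 and 661 nm.
4. Set each dye's threshold at its vehicle mean plus three standard deviations. Compare both the percentage positive and the time to first uptake. Leave out shedding cells, which can stain without a pore.
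5. Watch for blebbing, then assess caspase-3 activation and viability at about 20 hours.

His sentence is supported if both dyes enter and the antagonist suppresses them. If the macrophages admit both but the tendon cells admit only ethidium, he should report ethidium permeability with no detectable large pore under these conditions, and try longer or stronger stimulation. Macrophages that exclude TO-PRO-3 point to an assay fault.

If the dyes disagree, he should also retest differentiated cultures and seek truncated receptors, using splice-junction PCR and an antibody that does not need the C-terminus. Evidence for this dye pattern is narrow, and its link to truncation is only correlational. The dyes differ in charge too, so he cannot infer an exact size cutoff.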